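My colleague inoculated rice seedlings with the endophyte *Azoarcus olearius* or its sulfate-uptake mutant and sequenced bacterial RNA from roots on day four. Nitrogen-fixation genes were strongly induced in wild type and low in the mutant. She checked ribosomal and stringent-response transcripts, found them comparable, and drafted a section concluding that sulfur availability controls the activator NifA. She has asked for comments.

The conclusion is premature, since a mutant too starved to induce anything would give this profile. Her check measures transcript proportions, which can survive a general shutdown.

She should introduce an unrelated inducible reporter into both strains and pulse colonized roots soon after entry and on day four. She should then compare the fractions responding above vehicle controls, plating in parallel. Viable mutants that respond only early, while wild type responds both times, are quiescent. A sustained response would warrant studying NifA. For now, the draft can claim only lower expression.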